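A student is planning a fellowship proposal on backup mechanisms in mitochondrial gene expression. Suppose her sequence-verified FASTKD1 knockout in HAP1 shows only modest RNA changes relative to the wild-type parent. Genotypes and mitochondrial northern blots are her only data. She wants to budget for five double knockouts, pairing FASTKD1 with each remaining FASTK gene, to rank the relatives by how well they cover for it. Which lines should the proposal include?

Nothing in her data shows that all five relatives are expressed.

**How could that distort the ranking?**
HAP1 can lack detectable FASTKD2 mRNA and protein. In such a stock, her single knockout already lacks two members, and editing FASTKD2 removes nothing further. She could rank it last without ever having tested its contribution.

**What should she measure before budgeting?**
Some laboratories' HAP1 stocks express FASTKD2 and others don't, so she must test her own. She should assay all six members by RT-PCR and immunoblot against an expressing line, such as 143B for FASTKD2. The blots should cover lysate and extracted mitochondria, with mtHSP70 as a loading control. She should then blot the family and related machinery in the knockout beside its parent, confirming any change with a second clone or rescue.

**Which double knockouts are worth making?**
Those that remove an expressed relative can reveal overlap. If FASTKD2 is absent, she should try restoring it, or report the absence and budget only for pairs among the expressed members.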